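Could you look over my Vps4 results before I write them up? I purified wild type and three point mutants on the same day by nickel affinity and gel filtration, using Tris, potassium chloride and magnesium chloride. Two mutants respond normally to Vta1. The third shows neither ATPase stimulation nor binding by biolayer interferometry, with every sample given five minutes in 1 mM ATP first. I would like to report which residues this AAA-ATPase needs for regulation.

Writing now could label a binding-competent mutant as inactive and two defective mutants as normal. Purification without nucleotide can affect each variant differently, and five minutes in ATP need not reverse that.

Divide the cells for all four proteins before lysis. Purify one portion as before and the other with 1 mM ADP in every buffer, including gel filtration. Match final ADP across assays, then remeasure basal activity, stimulation and binding against identically prepared wild type. Report both conditions, trusting shared defects most. This precaution rests on one enzyme, so pilot it with wild type and your third mutant.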